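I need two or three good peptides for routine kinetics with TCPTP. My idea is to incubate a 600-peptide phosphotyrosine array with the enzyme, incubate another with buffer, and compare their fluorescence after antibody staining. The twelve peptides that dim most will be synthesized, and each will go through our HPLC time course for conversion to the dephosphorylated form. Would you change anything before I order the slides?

Comparing enzyme with buffer is the standard screen, and its weakness is that a dimmer spot shows only that less antibody bound. That matters when the hit list is itself reported as a set of substrates or turned into a motif. You, however, will measure product from every peptide you select. A false hit will simply fail on the HPLC and cost you some time, so your design is adequate without extra control slides.

For each peptide, calculate loss as 1 − (enzyme signal / buffer signal). Rank those above a fixed threshold, such as 70%, and order the top twelve, along with a known TCPTP substrate and one non-hit drawn at random.

Run the time courses with 0.5–50 µM peptide, quenching at several points between 1 and 120 minutes by bringing trifluoroacetic acid to 1%. Integrate the peaks for both the starting peptide and its product.

Order the slides as planned, and adopt the two or three peptides that convert best in solution.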